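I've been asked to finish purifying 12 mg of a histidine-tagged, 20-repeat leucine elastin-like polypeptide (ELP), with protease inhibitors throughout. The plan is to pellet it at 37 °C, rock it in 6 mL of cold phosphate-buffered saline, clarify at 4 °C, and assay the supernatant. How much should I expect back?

Proteolysis is the obvious fear, but the inhibitors should cover that.

I'm less comfortable with treating everything on one side of a cut as rubbish. If some of the target shares the property being rejected, the remainder misrepresents the whole. Geneticists meet this logic when they drop very common variants: without recombination, they lose the evidence of harmful mutations carried along by beneficial ones, and overestimate adaptation.

My cut is solubility at 4 °C, and my error would run downward. Undissolved ELP would leave with the debris, so I could get far less than 12 mg and wrongly doubt the starting estimate.

Short leucine ELPs can stay clumped well below their assembly temperature even though long ones dissolve, possibly because they pack tightly. My 2 mg/mL is five times the rough 0.4 mg/mL limit. Reports conflict, so I'll first spin a small portion and compare its fractions on a gel. I'll work in more than 30 mL throughout, warm only until it aggregates, chill the pellet immediately, and give it 30 minutes of bath sonication on ice before clarifying.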